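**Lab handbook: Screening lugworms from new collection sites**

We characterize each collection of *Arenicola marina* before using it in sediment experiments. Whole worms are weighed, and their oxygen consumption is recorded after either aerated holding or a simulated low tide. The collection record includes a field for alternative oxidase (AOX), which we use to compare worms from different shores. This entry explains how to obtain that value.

1. **Pilot the AOX inhibitor SHAM and potassium cyanide (KCN), separately and together.** At high doses, either alone can roughly double or triple an unstressed animal's consumption. Reports are inconsistent, so check this in lugworms. Use the lowest SHAM dose giving maximal suppression under KCN, and never acidify cyanide solutions.
2. **Assign about ten worms each to vehicle, SHAM, KCN and both, in every holding condition.** Stress can remove or reverse stimulation, so controls cannot be shared.
3. **Standardize solvent, pH and duration, and run worm-free blanks for all treatments.** This limits artifacts, although tissue-dependent side reactions remain.
4. **Enter rate(KCN) − rate(KCN + SHAM) as apparent AOX capacity.** Vehicle minus SHAM is unreliable because it mixes inhibition with any stimulation. Log the rate with both drugs as residual consumption.
5. **Record single-drug changes with their signs.** Any rise, or reductions totalling well above 100%, rules out pathway percentages.
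6. **Adjust for mass and run date when comparing shores.** Both affect rates. Describe differences as apparent capacity, because the assay assumes SHAM is specific and cannot show everyday flux.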